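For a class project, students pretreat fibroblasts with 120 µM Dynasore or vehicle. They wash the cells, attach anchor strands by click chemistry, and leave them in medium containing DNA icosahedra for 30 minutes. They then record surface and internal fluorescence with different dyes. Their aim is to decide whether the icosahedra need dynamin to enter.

**1. What should they predict for each signal?**

Both should be predicted to fall, the surface by an unspecified amount. Prior drug exposure can reduce attachment even through click anchors. Particles also keep arriving from the medium, so less inside does not imply more outside. The evidence is narrow, and a binding assay at 4 °C would test the prediction in fibroblasts.

**2. Why is a dimmer interior insufficient, and what should they calculate?**

Cells that capture fewer particles can internalise fewer with their entry machinery intact. After background subtraction, the students should find I, the treated/vehicle ratio of internal signal per cell, and S, the equivalent surface ratio. Comparable decreases could be due to binding, while I far below S suggests hindered entry.

**3. What would make the case for dynamin stronger?**

Because uptake is not proportional to attachment, they should vary anchor density in vehicle cells and show that healthy Dynasore-treated cells contain less at the same surface signal. The finding should then be checked with cholesterol-anchored and unanchored icosahedra.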